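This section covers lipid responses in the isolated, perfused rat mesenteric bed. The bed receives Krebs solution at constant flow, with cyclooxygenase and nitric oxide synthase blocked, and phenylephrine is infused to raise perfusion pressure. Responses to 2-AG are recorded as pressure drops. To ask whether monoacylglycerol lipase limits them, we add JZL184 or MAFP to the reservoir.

The inhibitor bathes the same vessels whose tone supplies the signal. At the micromolar levels used in homogenates, it may dilate them directly, imitating potentiation or leaving little pressure to lose.

1. Perfuse 300 nM JZL184 or 30 nM MAFP for 40 minutes before giving 2-AG. Both act covalently, so time compensates for low concentration.
2. Validate this first in constricted beds given only inhibitor or vehicle for a full run. These starting values come from artery segments, where the threshold for direct relaxation is itself uncertain.
3. Reduce the inhibitor if pressure falls further than with vehicle. Do not compensate with phenylephrine, because restoring pressure leaves the unwanted action present.
4. Express each 2-AG response as a percentage of the phenylephrine-induced pressure rise, so that beds can be compared. Seek enhancement with both inhibitors, since MAFP has other targets.
5. If there is none, perfuse longer or assay enzyme inhibition first, because more drug risks direct dilation.
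6. Repeat the validation whenever the constrictor or preparation changes, as the tolerated concentration may change too.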